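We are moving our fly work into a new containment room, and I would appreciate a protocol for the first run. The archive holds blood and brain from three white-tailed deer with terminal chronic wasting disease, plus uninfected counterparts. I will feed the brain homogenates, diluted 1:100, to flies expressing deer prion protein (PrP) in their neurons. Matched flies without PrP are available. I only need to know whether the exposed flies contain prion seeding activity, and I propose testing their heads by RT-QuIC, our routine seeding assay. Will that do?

It will. Head testing gives misleading negatives when these flies eat blood from infected white-tailed deer, which speeds their climbing decline and death without making heads RT-QuIC positive. Extremely dilute brain can also harm them without detectable seeding. You are feeding terminal-stage brain at 1:100, however. In deer-PrP flies, head RT-QuIC detects such brain down to roughly a ten-billion-fold dilution, so your dose is comfortably within range.

1. Set up the PrP line and the matched non-PrP line under your approved prion containment procedures. Give each line separate vials for the three infected brains, uninfected brain and buffer alone.

2. Prepare the infected and uninfected homogenates identically, at 1:100 in buffered saline. Handle the uninfected material first and change tips between samples to avoid carryover.

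3. Add 250 microlitres of the appropriate preparation to food containing third-instar larvae. Label every vial with its donor, fly line and date.

4. Transfer emerging adults to clean food and keep them at 25 °C. Record emergence dates so that all groups are sampled at the same age, and keep the treatments apart whenever you change food.

5. Collect heads at 40 days. Homogenise each group separately, using the same number of heads and the same volume throughout.

6. Run RT-QuIC with your normal replicate wells, plate controls and positivity threshold. Include the heads from every control group.

7. Read the plate in the ordinary way. Seeding in PrP flies fed infected brain answers your question, provided the buffer and uninfected-brain groups are negative. The non-PrP flies show whether any signal is merely left over from the meal.

You do not need climbing tests or survival curves for this purpose. Go ahead with head RT-QuIC as your readout.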